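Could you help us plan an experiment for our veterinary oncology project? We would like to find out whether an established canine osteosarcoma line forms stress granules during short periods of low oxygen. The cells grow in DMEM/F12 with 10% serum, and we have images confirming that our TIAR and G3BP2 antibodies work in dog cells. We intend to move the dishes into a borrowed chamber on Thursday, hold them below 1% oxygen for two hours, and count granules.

Add one step on Thursday. An hour before hypoxia, rinse the dishes and replace their medium with pyruvate-free, high-glucose DMEM plus glutamine and your usual serum. Your DMEM/F12 provides around 0.5 mM sodium pyruvate, which can prevent hypoxic granules, so moving the dishes unchanged could hide a real response. Keep the two-hour exposure and fix straight away. The sparse evidence comes from glioblastoma, so check your dog cells by including unchanged medium and the replacement supplemented with 1 mm pyruvate, meaning 1 millimole per liter. Pair each of the three media with a normoxic control.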